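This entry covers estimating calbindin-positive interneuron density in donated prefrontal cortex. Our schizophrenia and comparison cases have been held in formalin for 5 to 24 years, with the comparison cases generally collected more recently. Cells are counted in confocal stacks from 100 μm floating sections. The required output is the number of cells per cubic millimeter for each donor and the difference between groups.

1. Irradiate sections in phosphate-buffered saline with ultraviolet light for 18–24 hours, because autofluorescence hides dim cells.
2. Apply 0.3% Triton X-100 for 30 minutes to permeabilize, then include 2% horse serum for two hours to block.
3. **Give three successive 72-hour rounds of fresh primary**, at 1:200–1:250, shaking at 4 °C. One round can leave deep cells unstained, and if older specimens suffer more, that could mimic disease-related loss. Renewal often recovers labeling without retrieval or clearing.
4. Wash and give two two-hour rounds of fresh secondary at room temperature, since it must also reach the center.
5. Pilot one, two and three primary rounds on adjacent sections, including the longest-stored donor and no-primary controls, because evidence at this thickness is limited. At constant settings, a mid-depth dip in background-subtracted signal suggests poor penetration. Keep the fewest rounds that label evenly, or change antibody if three fail.
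6. Only then divide counts by sampled volume, since unstained depth lowers the estimate.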